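A hasty reader, seeing an isotope leave bacteria slowly, concludes that they are poor exporters of metal. But the assay adds excess unlabelled metal, and near growth-inhibiting doses that addition can itself slow the isotope's loss, possibly by inhibiting the cells or diluting the tracer. More generally, a reading can reflect what the assay does to its subject.

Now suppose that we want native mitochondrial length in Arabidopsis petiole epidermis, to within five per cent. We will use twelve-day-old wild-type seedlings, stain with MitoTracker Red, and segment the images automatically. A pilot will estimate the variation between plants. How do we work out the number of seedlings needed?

You could calculate that from the scatter, but every seedling receives the same reagent, and a shift common to all adds nothing to the scatter. Our dye occupies the place of the added metal. It happens that MitoTracker Red can make Arabidopsis mitochondria appear larger and more elongated than protein markers do, possibly through altered membrane potential or nonspecific binding. More seedlings could simply tighten our interval around an overestimate.

The microbiologist can choose a dose well below growth inhibition, but we have no established safe dose. So run the pilot and the main experiment on unstained plants with a matrix reporter. Take one median per seedling, and calculate the sample size from the spread of those medians. Admit dye measurements only if a stained-versus-mock comparison, read in the reporter channel, bounds the bias well within our five per cent.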